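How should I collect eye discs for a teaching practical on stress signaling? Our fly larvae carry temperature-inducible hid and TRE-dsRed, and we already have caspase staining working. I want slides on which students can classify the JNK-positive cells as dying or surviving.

The usual choice is overnight induction for plentiful death, but cells late in apoptosis lose reporter, so students could wrongly conclude that only survivors respond. Fixing immediately after a short pulse also misleads, because the reporter trails caspase by hours. Use a short pulse plus recovery. About 6 h at 30 °C and 6 h at 18 °C reveals puc-lacZ in both populations in wing discs. Your timing may differ, so try recoveries of 0, 6, 12 and 24 h, and choose one where dying cells show dsRed.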